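A hasty reader of the charge meter would say that equal charge makes equal gel. An electrode can set a polymer around bacteria by oxidizing a soluble go-between that crosslinks it. Yet when the go-between is dilute, long runs make hardly any gel, probably because the cells intercept it. A measure of input stops predicting output when a necessary intermediate has other takers.

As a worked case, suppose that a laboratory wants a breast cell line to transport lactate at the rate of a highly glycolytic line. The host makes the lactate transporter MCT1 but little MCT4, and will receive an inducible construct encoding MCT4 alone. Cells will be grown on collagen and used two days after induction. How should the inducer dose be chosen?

Total MCT4 corresponds to the charge. The intermediate is basigin, an escort that MCT4 needs to reach the plasma membrane, and the other taker is MCT1. A dose chosen by matching MCT4 bands might therefore leave transport too low, and a missing phenotype would be wrongly taken to show that transport is unimportant.

There is a precedent in the cystine transporter SLC7A11. Added to low-expressing cells, it tends to yield less uptake per unit of protein than its native counterpart, even at moderate levels, probably because it competes for its own escort, SLC3A2. For MCT4 this remains a possibility to test.

The laboratory should run an inducer series extending clearly beyond the reference band, and measure initial lactate uptake per cell alongside uninduced and reference cells. Plotting uptake against band intensity should expose any shortfall. If uptake levels off below target, co-expressing basigin is worth trying. The correct dose is the one that reproduces the reference rate, even if it requires more protein.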